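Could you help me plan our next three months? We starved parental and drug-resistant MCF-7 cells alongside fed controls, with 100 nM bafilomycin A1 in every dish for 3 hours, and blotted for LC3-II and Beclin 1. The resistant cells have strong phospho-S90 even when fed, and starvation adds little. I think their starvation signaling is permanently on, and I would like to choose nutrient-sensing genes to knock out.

First, establish whether that fed signal exists without bafilomycin. Your treatment can drive S90 phosphorylation despite ample nutrients, so the resistant cells might simply react more strongly to it.

Repeat both lines, fed and starved, with and without the inhibitor. Compare phospho-S90/total Beclin 1 in the untreated dishes, and order knockouts only if the high baseline and weak starvation response persist there.

If the band requires bafilomycin, pretreat separate fed dishes with 5 mM N-acetylcysteine for 1 hour. Its disappearance would implicate reactive oxygen species, the likely but lightly tested explanation.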